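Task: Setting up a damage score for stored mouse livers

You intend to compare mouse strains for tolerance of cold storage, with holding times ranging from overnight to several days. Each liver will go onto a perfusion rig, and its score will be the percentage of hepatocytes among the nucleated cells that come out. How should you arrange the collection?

Most people would catch the first washout, expecting it to contain everything loosened in storage. In rat livers perfused at 21 °C, however, that sample scores about eightfold lower after three days of storage than after one. If mice behave similarly, a vulnerable strain could appear tolerant.

The working rat procedure is to divert 100 ml, then recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours. A version scaled for mice needs its own check.

Take fresh controls and a few livers of known moderate and severe injury from one strain. Keep the washout and recirculated medium separate, and measure hepatocyte percentage, absolute hepatocyte count and aspartate aminotransferase (AST) in each.

An early percentage that runs backwards without the count doing so indicates dilution by other cells. If both run backwards while early AST is higher with severe injury, the washout count is overlooking damage. In either case, compare your strains using the recirculated medium if it restores the order, and include absolute counts.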